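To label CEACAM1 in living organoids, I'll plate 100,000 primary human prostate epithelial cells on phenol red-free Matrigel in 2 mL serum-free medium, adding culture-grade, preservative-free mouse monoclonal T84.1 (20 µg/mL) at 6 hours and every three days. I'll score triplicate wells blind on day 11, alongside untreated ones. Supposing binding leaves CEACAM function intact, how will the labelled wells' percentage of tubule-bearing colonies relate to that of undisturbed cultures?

With CEACAM function assumed intact, I need to consider what else the antibody brings into the well. Azide would be the usual worry over eleven days, but this preparation is preservative-free, and culture-grade material should carry little endotoxin. From a typical 1 mg/mL stock, I would be adding about 2% buffer, which should be harmless if all wells are fed on the same schedule.

Could mouse immunoglobulin itself impair tubules? I make 20 µg/mL roughly 130 nM, an ordinary culture dose and a tiny protein load beside the several milligrams per millilitre in Matrigel. Even if all four doses accumulated, I see no plausible way for that amount to alter the matrix appreciably.

I also wonder about damage to antibody-coated cells, but serum-free medium supplies no complement, and an epithelial culture essentially lacks the immune cells needed for Fc-mediated killing.

I therefore expect the labelled wells to show about the same percentage of tubule-bearing colonies on day 11 as undisturbed cultures, within normal well-to-well variation.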